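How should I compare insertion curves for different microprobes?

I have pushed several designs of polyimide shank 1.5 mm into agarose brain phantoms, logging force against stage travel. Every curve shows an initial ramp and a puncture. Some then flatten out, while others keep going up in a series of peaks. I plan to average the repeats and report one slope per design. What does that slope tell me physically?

It can reflect both how the gel breaks and how much it rubs, and the curve alone cannot separate them.

At your depth, a fine, sharp tip usually extends a straight crack with little change in force. A blunt or thick one can generate branching cones and squash the gel ahead, steepening the curve by a factor of tens or more. However, even sharp probes can show a severalfold rise over several millimetres, and lubrication can remove most of a probe's peak force.

Start by filming insertions with DiI (2 mg/mL in ethanol), which marks cracks after a few seconds. Keep logging as you pull out, since a sizeable pull points to friction or adhesion.

Hold off on averaging, because one design can crack both ways. For each trial, divide the slope after puncture by the slope before it. Ratios below about 0.3 fit straight cracks, while higher ones could mean cones or friction. Group the trials using the footage, then average.

Labs don't all see the same behavior, so test that cutoff against your own videos.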